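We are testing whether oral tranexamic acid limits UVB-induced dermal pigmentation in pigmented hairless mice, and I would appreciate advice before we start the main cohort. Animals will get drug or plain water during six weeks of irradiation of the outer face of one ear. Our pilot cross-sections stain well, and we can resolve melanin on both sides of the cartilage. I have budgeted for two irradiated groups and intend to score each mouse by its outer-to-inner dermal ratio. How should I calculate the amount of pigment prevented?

Add sham-irradiated groups, one on water and one on drug, before you settle the budget. They will affect your conclusion more than any refinement of the imaging.

Your score assumes that the inner dermis stays constant. In C57BL/6J ears, repeated UVB to one face can leave the opposite dermis paler than normal, with the overall dermal amount little changed. If the inner value halves, your score doubles for that reason alone. An oral drug also reaches both faces, so a lower score could reflect less outer pigment, more inner pigment or both. The shaded-face decline has support from only one laboratory, and your strain may behave differently. This plan will tell you.

1. Randomize matched mice among the four groups, handling shams identically with the lamp off. Do not rely on the unexposed ear, which also receives the drug.
2. Include every group in each staining batch and use common thresholds.
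3. Segment the outer and inner dermis and the outer and inner epidermis separately.
4. Measure both area fraction and melanin area per millimeter of ear length. Calculate with the per-length values, which can be summed and are not diluted when skin thickens.
5. Average by mouse, then by group. Within each drug condition, label the irradiated outer and inner dermal means E and S, and the sham means E0 and S0.
6. Estimate E/E0, S/S0 and (E + S)/(E0 + S0) with confidence intervals, then run the same analysis on the epidermis.
7. Test whether these UVB responses differ between drug and water.

Start by reading the water groups. An S/S0 below one means your proposed score exaggerates the outer response. If their total rises, estimate net pigment prevented as (E + S) − (E0 + S0) on water minus the same quantity on drug. If their total is steady while the faces diverge, ask instead whether the drug limits that change in distribution.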